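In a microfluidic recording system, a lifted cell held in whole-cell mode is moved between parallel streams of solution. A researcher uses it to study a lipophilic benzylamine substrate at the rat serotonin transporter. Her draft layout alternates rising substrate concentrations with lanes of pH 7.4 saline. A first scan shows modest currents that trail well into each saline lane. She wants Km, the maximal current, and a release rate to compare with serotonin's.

Lipophilic amines cross membranes as neutral bases, so a cell carries its own supply into a clean stream. That store inhibits transporters from inside and reactivates them as it escapes.

**1. How should she obtain reliable amplitudes?**

Every lane should be at pH 5.5 from the beginning. This lowers the neutral fraction, 1/(1 + 10^(pKa − pH)), about 80-fold, whereas pH 6.5 achieves only eightfold. The lanes need (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. The pipette, at pH 7.2, needs 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES.

After confirming that serotonin's Km remains around 1 µM, she holds at −60 mV and visits each substrate lane for 5 seconds. She divides by that cell's response to 10 µM serotonin and fits I = Imax·C/(Km + C). A bell shape warns of continued accumulation.

**2. Which lane should follow the substrate when she measures decay?**

It should contain 100 µM cocaine at pH 5.5, since even acidic saline allows escaping amine to rebind. Cocaine occupies transporters as they face outward again. She applies five to ten times Km, crosses into cocaine within 100 ms, and fits a single exponential, then does the same for serotonin. Repeating at tenfold higher concentration probes residual permeation, which may slow decay by roughly a quarter.

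**3. What can she conclude?**

If cocaine abolishes the whole lag, rebinding caused it. A shared rate near 3 s⁻¹ reflects potassium-dependent return and resolves neither off-rate. A surviving lag supports slow release or a slow conformational step. She should state the ionic conditions either way. The evidence covers few amines and laboratories disagree, so she should retain one saline lane to test what the blocker changes.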